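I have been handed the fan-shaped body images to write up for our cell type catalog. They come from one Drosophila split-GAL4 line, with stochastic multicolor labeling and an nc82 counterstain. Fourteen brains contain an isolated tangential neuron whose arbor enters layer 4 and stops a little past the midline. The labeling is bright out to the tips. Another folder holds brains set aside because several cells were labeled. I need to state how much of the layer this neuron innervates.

Before I write a number, I should remember that all fourteen brains share a driver, and a driver can apparently shorten the arbors it labels. More brains would repeat that error. Brightness suggests that I missed no branches, but says nothing about whether they grew normally.

I will divide each arbor's width by the layer's width and locate its edges against nc82. Wandering edges that ignore anatomical boundaries would worry me, though consistent ones would prove little.

The discarded folder holds my controls. I will measure known cell types there and compare them with the same types in other lines. If several are short only here, the line is implicated.

Then I need my neuron in a line sharing neither hemidriver, with the same reporter and protocol, identified by its soma, tract and other arbors. If it is partial there too, I accept that. If it spans the layer, I use the full extent.

Evidence for this effect is thin, so I won't presume a defect. Meanwhile, my entry reads "fourteen cells, one line, coverage possibly underestimated."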